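A tool that touches a living process can alter it in every group, controls included. I've been reading about fluorescent actin labels in fly pupae. Utrophin-GFP slows migrating fat cells, probably by stabilising actin, and GMA-GFP changes their speed although the images look normal. The check is to track nuclei with and without the label.

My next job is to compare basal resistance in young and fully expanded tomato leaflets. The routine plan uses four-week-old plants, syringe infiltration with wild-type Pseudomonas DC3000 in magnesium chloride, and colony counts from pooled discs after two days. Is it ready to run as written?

DC3000 is my label, and defence is my migration speed. The bacterium makes coronatine, which may weaken the resistance I want to compare, so I might miss an age effect. I can't count bacteria without bacteria, but I can leave out their coronatine.

In Arabidopsis, wild-type growth can be equal across leaf ages while a coronatine-deficient mutant grows more in young leaves, probably because coronatine suppresses salicylic acid defences. Even there labs disagree, and for tomato it's only a suspicion. I'll add an existing mutant beside its parent, pilot the dose, match day-zero counts and test the age × strain interaction. If masking occurs, an age gap should appear with the mutant and shrink or vanish with the wild type.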